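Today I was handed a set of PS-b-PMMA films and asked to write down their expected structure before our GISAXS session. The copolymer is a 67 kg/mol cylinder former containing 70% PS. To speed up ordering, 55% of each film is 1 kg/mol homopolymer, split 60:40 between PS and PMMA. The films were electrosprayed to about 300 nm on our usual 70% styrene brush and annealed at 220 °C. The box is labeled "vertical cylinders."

That label would suit the neat copolymer, but over half of this film is very short chains. Chain ends favor a hard wall, so those chains probably collect at the substrate. I need to think about what they gain from each orientation.

Total PS is 0.45 × 0.70 + 0.55 × 0.60 = 0.645, so I expect cylinders, and 55% loading should order well. Laying the cylinders down lets the PS matrix and its homopolymer cover the PS-rich brush, which can offset excluding the less abundant PMMA homopolymer. My prediction is therefore horizontal cylinders. Faster ordering gives me no reason to think they will stand.

To check, I will bring films with lower loadings and follow the primary peak, q*, through the series. A dominant in-plane peak near 0.866q* would indicate horizontal cylinders. If I called that peak q*, I would report about 15% swelling that never happened.

The substrate enrichment is only an inference, and the evidence covers few conditions, so I will also image a cross section before relabeling the box.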